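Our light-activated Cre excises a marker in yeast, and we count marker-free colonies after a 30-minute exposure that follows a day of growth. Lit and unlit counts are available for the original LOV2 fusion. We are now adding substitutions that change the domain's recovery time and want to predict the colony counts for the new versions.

Assume each substitution raises dark activity, and plate its own unlit control beside the parent's. Excision is irreversible, so the converted share of eligible cells is 1 − exp(−dark rate × growth time − lit rate × exposure). Growth lasts 48 times longer than exposure, so a dark rate just 2% of the lit rate contributes equally. Recovery mutations often damage caging, which makes the parent's baseline unsafe. Discard leaky or unresponsive versions, then measure deactivation in the survivors, expecting much smaller shifts than in isolated LOV2. Evidence is limited and varies between labs, so check with your plates.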